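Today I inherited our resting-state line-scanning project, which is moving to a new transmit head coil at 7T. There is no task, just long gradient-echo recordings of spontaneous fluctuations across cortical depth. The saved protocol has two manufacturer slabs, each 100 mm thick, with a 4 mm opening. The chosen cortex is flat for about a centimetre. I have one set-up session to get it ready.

I cannot assume that the opening equals the line width. Such thick slabs fade in gradually, and their effect may change with the new coil's B1 field. Fluctuations from poorly suppressed tissue would be added straight into my layers.

Borrowing a setting will not settle this. A +4 mm gap gives around 7–9 mm on some systems, others need overlap for that, and the reasons are not established.

I will spend the session on phase-encoded images at the resting-state timing, including an unsaturated one. My first slab centres will be ±52 mm, from (thickness + gap)/2. Moving to ±50 mm closes the gap, and ±48 mm gives 4 mm of overlap. I will go that far only if enough centre signal remains, since even the starting gap may cost over a third.

For each setting I will average about ten cross-line profiles and measure half-maximum width, retained signal and leakage. I will keep the narrowest with adequate temporal SNR and report its measured width. Around 8 mm would fit this cortex. Reaching 4 mm would mean programming sharp inner and thick outer bands.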